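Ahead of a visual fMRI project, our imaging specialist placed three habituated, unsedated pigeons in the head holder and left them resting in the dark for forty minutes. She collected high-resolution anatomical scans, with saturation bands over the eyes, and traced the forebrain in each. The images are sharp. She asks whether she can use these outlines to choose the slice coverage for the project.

Yes, she can. Resting pigeons often drift off to sleep, which matters when the measurement is a response to light, because closed eyes should weaken it. Sessions of that kind call for approved overnight water withdrawal and a sip at each stimulus. These scans measure anatomy, however, and the forebrain has the same outline whether or not the bird is attentive. Making the birds thirsty would have added nothing. She should align the three outlines and choose slices that cover them all, with a small margin for positioning.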